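A cytometrist naturally takes cells that glow only when an antibody is included to carry its target. Today's reading says otherwise. Mast cells, which accumulate in some mouse marrow cultures, hold antibodies indiscriminately, probably by their granules, and an irrelevant antibody stains them too. I take from this that leaving a reagent out tests its presence, but never its selectivity.

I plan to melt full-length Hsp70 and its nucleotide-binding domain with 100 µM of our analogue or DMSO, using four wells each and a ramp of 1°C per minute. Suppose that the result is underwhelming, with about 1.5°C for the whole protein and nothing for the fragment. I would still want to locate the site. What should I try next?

My instinct would be more wells and more doses, but those still compare something with nothing, and indiscriminate binding can be both reproducible and dose dependent. The analogue corresponds to the antibody, and the deleted region, probably through its greasy surfaces, to the mast cell. I could grow steadily more confident in an imaginary site.

Detergent can yield this same small, domain-dependent shift, so my next plate should include 100 µM CHAPS on each construct, with DMSO matched. Results elsewhere are inconsistent, and include destabilisation, so I need my own sign and magnitude. CHAPS is a looser match than an irrelevant antibody, however, and resemblance wouldn't disprove a site. I'll therefore also run surface plasmon resonance, halving down from about 200 µM if soluble, alongside a known ligand. Unless binding saturates with believable stoichiometry, I'll report only a domain-dependent interaction, with no evidence of a specific site in that range.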